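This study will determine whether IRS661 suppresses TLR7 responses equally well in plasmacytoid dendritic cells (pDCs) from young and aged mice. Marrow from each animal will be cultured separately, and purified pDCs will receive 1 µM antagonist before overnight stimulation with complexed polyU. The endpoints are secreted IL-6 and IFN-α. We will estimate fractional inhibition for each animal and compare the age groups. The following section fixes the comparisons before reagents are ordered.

The usual analysis compares IRS661 with its conventional 15-mer control, but that oligo can itself stimulate mouse pDCs. At 1 µM it can elicit both cytokines without agonist and boost polyU-driven IL-6, overstating inhibition while appearing inert on polyU-driven IFN-α. The evidence is limited, and any replacement also needs checking.

We will therefore screen two IRS661 scrambles, each at 1 µM. Both will retain its length, base composition and phosphorothioate backbone, lose its 5′ inhibitory motif, and introduce no CpGs or guanine runs.

Within each age group, vehicle, scrambles and antagonist will be crossed with medium, transfection reagent alone and complexed polyU. For both endpoints, an eligible scramble must remain at baseline without agonist. Its stimulated ratio to vehicle must also lie near one, with uncertainty much smaller than the effect sought. Stimulatory candidates will be replaced. Inhibitory candidates will be titrated down, keeping the antagonist equimolar.

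Inhibition will equal 1 − (A − B)/(V − B), where A is stimulated antagonist, V is stimulated vehicle and B is unstimulated vehicle. We will recalculate with the scramble replacing V and treat disagreement as interference by the control.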